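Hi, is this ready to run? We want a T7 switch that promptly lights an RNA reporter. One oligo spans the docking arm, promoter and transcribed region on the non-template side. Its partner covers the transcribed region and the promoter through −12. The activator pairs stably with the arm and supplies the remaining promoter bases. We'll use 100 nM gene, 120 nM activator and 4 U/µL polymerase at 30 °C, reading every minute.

Your activator completes a recognition site but leaves a break in its backbone, so I checked which strand carries it. Enzymes can be much more sensitive to a break on one side than the other. For this switch to suffer the known slowdown, the nick would have to lie in the non-template strand, where it roughly doubles response times, possibly by weakening polymerase binding.

Yours lies in the template strand, because your non-template oligo runs the whole length. A template nick at −12 performs close to an intact promoter at your temperature, DNA concentration and enzyme level. You also have the required one equivalent or more of activator. This is the fast arrangement, so run it as written.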